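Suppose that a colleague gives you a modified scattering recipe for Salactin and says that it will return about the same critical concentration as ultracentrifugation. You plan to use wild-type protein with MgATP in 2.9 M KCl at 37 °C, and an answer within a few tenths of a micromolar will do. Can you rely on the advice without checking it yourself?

Yes, if the recipe is scattering in 17.6% PEG 8000. Your protein, salt and temperature are the ones for which the agreement holds. You still need the assay's own controls, as the origin of the signal shows.

Pelleting measures how much protein sediments. Above a threshold Cp, that amount grows roughly as total protein minus Cp. A fluorimeter instead measures light from everything in the cuvette:

reading = background + light from assemblies + light from stray particles.

To find a threshold, the second term must be detectable. Without PEG, it can be missing even when Salactin pellets with ATP. With PEG, the protein forms long ATP-dependent bundles, and the term rises from a threshold Cs, where

Cs ≈ Cp − 0.1 µM.

This relation is empirical. Crowding is a plausible account of PEG's action, but you can use the relation without that account being proved. Since Cp is around 1 µM with ATP, the difference is about a tenth of the value and well inside your tolerance.

Each part of the measurement then supplies a step.

1. To fix the concentration axis, quantify ATP-free stock in 2.9 M KCl by BCA assay, and dilute it to span roughly 0.2 to 3 µM.
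2. To obtain light from assemblies, include 17.6% PEG 8000 and 3 mM MgATP. Three hours at 37 °C is a suitable incubation.
3. To remove background, read at 90° and 315 nm and subtract a protein-free mixture of equal PEG and KCl content.
4. To detect stray particles, watch that blank and a matched ADP sample. An increase points to salt crystals or aggregated protein.
5. To obtain Cs, find where the corrected readings leave the baseline.

A different protein, crowder, PEG dose or salt level would need its own pelleting reference. For the experiment you describe, use the recipe with its controls and report Cs as the apparent critical concentration in PEG.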